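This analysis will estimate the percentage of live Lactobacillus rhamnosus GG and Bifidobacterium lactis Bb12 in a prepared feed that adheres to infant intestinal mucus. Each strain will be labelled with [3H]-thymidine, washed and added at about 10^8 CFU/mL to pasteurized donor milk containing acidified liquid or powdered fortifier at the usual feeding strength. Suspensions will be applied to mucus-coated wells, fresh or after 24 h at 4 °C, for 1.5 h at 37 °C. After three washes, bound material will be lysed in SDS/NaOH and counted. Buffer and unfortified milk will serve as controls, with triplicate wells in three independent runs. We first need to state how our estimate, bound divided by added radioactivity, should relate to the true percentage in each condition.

Bound divided by added radioactivity measures the fraction of labelled cells retained, alive or dead, so the first thing to consider is whether storage separates that from the fraction of live cells retained. If many cells died and then bound differently, it would. For example, if 10% died and stuck twice as well as live cells, the estimate would be about 1.1 times the true value, whereas a twofold error would need extensive death or a much larger difference in binding. Such losses are unlikely here. Both strains tolerate acid and survive for weeks in refrigerated fermented milks at around pH 4.5. One day at 4 °C in protective milk, even with acidified fortifier and its higher osmolality, is a mild treatment. Nor should growth appreciably dilute the label in the cold or during 1.5 h at 37 °C.

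The acidified fortifier could also aggregate casein and trap bacteria in deposits that count as adherent. To matter, those deposits would have to survive three washes and hold a share of the inoculum comparable to that bound by mucus. Human milk is low in casein and forms fine, soft flocs, so I would expect most to wash away. Milk proteins that coat the bacteria or mucus may well reduce binding, but that is a real effect of the feed, which the assay should report.

Quenching by milk could lower the counts in the added sample and inflate the ratio. This is small with a small aliquot and ordinary quench correction, and little milk remains in the washed wells.

I would state that the estimate should approximately equal the true percentage of live bacteria adhering in buffer, unfortified milk and both fortified milks, whether fresh or refrigerated. Adhesion itself may differ between conditions, but no substantial condition-specific bias is expected. Plate counts before and after storage would document the viability assumption.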